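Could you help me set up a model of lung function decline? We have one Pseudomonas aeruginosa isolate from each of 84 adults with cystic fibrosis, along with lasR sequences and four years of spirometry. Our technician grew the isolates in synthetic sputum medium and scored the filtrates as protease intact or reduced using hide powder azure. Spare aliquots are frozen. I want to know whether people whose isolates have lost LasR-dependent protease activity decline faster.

Most people would go straight to a mixed model using the existing labels. Rebuild those labels first. Hide powder can give a normal reading for a lasR mutant that has lost most of its activity against casein and elastin, even when it separates laboratory reference strains correctly. Your intact group may therefore contain deficient isolates, which could blur a real difference in decline.

1. Use replicate filtrates from identically grown cultures, thawed only once. Dilute them with medium to the same harvest OD600 equivalent.
2. Include sterile medium, filtrate heated at 95°C for 10 minutes, and matched parent and lasR mutant controls, ideally including clinical backgrounds.
3. For casein, put 30 µL on a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, measure the clearing diameter and subtract 6 mm.
4. For elastin, start with 100 µL of filtrate, 10 mg of Elastin-Congo Red and 900 µL of 100 mM Tris with 1 mM CaCl₂, pH 7.5. Shake at 37°C for 6–18 hours, centrifuge, and read the blank-corrected A495.
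5. Convert both readings to relative activity using dilutions of wild-type filtrate, since zone size is not proportional to enzyme concentration.
6. With isolate genotypes and patient outcomes concealed, set each cutoff between the proficient and deficient controls, allowing for replicate scatter.
7. Label an isolate intact if it retains both activities and reduced if both are low, whatever its hide score. Repeat borderline or split results, and report lasting splits by substrate.
8. Where a label conflicts with the sequence, check for metallic colony sheen and low 3-oxo-C12-homoserine lactone, which support LasR deficiency. Keep confirmed conflicts.

Then fit lung function against time, protease class and their interaction, with your clinical covariates and patient-level intercepts and slopes. The interaction estimates the difference in decline. Too little is known about hide powder's error rate to correct the old labels statistically, but tabulating old against new will show how it performed in your cohort.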